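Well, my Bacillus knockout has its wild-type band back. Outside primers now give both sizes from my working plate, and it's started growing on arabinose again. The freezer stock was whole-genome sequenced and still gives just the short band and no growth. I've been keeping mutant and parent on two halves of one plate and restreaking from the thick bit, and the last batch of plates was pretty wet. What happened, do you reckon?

Almost certainly the parent has got into your working culture. Bacillus swims and spreads readily through the film on a wet plate, so it can cross between halves without leaving an obvious trail. Restreaking from the thick bit then carries the mixture forward, which explains both the two bands and the growth on arabinose. A clean deletion can't simply revert, and your freezer stock shows that the strain itself is fine.

Bin the working plates and streak from the frozen stock for single colonies on a plate of its own, scraping the surface without thawing the vial. Pick two or three well-separated colonies and check them with the outside primers, alongside parent and water controls. Patch them onto minimal arabinose and minimal glucose too, with the parent on separate plates. You want only the short band, and growth only on glucose. Restart the parent from its stock as well, since the traffic may have gone both ways.

If you'd like proof, streak out the suspect growth before binning it and PCR about a dozen singles. They should separate into short-band colonies that can't use arabinose and long-band colonies that can. Any giving both bands are probably still mixed and need another streak. I wouldn't rescue the mutant this way when you have a sequenced stock.

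From now on, keep one strain per plate, restreak from single colonies, and go back to the freezer every week or two. Dry wet plates with the lids ajar in a flow hood for 20 to 30 minutes, and incubate them upside down.

Do look back at anything you've made from that working line, since the mixing could predate the wet batch. Test derived strains, newer glycerols and saved pellets with primers inside the deleted region, which pick up a little parent much better than the outside pair. Repeat any experiments whose cultures test positive, and any important ones you can't check.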